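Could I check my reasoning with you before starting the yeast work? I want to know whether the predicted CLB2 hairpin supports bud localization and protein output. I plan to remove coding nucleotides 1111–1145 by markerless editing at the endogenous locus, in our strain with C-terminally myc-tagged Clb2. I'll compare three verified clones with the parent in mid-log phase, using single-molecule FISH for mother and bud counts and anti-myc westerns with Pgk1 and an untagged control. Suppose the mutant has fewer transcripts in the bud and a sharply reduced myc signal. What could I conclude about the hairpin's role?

I'll start by counting what is removed. Nucleotides 1111–1145 inclusive make 35 bases, which isn't a multiple of three. Translation would run normally through codon 370 and then shift frame, almost certainly reaching a premature stop. The C-terminal myc tag would no longer be translated, so I'd expect its signal to vanish whatever the hairpin does. All three clones would share this defect, and neither Pgk1 nor the untagged control would expose it.

The FISH result is compromised too. A premature stop is likely to trigger nonsense-mediated decay, lowering counts in both mother and bud. The truncated protein would also lack part of its cyclin fold, probably delaying mitosis and altering bud shape. Even a lower bud fraction would therefore be only suggestive.

An in-frame deletion would restore the tag but still remove amino acids, so I'd prefer synonymous substitutions that disrupt pairing. Could those change output through codon usage? A few changes between similarly used codons are unlikely to cause a sharp drop, and a rescue would test that.

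From the planned mutant, then, you couldn't conclude that the hairpin supports either localization or protein output, because the frameshift could explain both observations. I'd build a synonymous stem-disrupting mutant and, where the code permits, a compensatory mutant that restores pairing. I'd then compare total transcripts, bud fraction at matched cell-cycle stages and myc signal. Loss followed by rescue would implicate the hairpin.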